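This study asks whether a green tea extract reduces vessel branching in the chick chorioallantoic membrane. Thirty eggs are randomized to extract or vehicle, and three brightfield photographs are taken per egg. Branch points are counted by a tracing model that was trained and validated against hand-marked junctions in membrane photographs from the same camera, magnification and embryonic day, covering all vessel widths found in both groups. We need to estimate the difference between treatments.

Automated branch counts will be the primary outcome. Tracers can mistake a thick vessel for a network when moved to unfamiliar images, such as skinfold chamber fluorescence. Here, the model's junction counts have already been validated on the same image type and vessel widths, so that concern does not apply and no additional manual counting is planned.

After routine checks of focus and exposure, we will average the three counts for each egg. We will compare groups with Welch's t-test and report the mean difference with its 95% confidence interval.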